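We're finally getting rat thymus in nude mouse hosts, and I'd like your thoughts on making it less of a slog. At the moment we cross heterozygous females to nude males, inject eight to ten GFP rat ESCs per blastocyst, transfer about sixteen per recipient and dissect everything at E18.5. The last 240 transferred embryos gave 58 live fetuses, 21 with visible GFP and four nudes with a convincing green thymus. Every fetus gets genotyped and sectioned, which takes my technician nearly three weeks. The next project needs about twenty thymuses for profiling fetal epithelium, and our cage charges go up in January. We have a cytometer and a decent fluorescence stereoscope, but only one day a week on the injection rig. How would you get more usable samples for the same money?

I'd switch to homozygous nude embryo donors, making every host nude. That should cut the transfers needed for twenty thymuses from about 1,200 to 600 and end routine genotyping. Nude females are poor mothers but can be superovulated, so pilot their embryo yield, then freeze embryos before January.

If yields disappoint, keep your cross and triage under the stereoscope, genotyping only fetuses with a green thymus. Green alone isn't proof, since heterozygotes can be chimeric too.

Either way, stop routine sectioning. Dissociate each thymus separately and sort GFP-positive, CD45-negative, EpCAM-positive cells using antibodies validated on rat, booking a sorter if yours only analyses.

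With only 24% surviving, also compare five or six cells against your usual dose, scoring usable thymuses per injection day.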